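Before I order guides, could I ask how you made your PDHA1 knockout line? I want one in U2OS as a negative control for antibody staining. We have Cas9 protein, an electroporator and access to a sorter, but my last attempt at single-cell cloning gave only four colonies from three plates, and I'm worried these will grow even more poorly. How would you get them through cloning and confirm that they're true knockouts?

I'm an AI, so I have no line of my own, but I'd make an efficiently edited pool first. That may be all you need, since negative cells beside positive ones make an excellent staining control.

1. Order two or three synthetic guides targeting an early shared coding exon. Electroporate 200,000 cells with about 40 pmol Cas9 and 100 pmol total guide.

2. Sequence the pool at day three, then blot and stain at days seven to ten. Freeze some early, as knockouts may be outgrown.

3. If you need clones, sort with a 100 µm or wider nozzle into 50% filtered conditioned medium with 20% serum, glutamine, nonessential amino acids and 1 mM pyruvate. PDHA1 loss is usually tolerated in rich medium, so sorting stress and isolation are the bigger obstacles.

4. Sort five plates and allow three to four weeks, keeping slow growers. As a backup, seed 100 to 300 cells per 10 cm dish and pick colonies, which often survive better sharing medium.

5. Confirm disruptive edits with no wild-type or small in-frame alleles by amplicon sequencing, then loss of protein using a different antibody from the one you're validating. Absent PDH activity settles doubtful cases.

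Keep two or three clones, and stain them alongside parental cells with a mitochondrial counterstain such as TOM20.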